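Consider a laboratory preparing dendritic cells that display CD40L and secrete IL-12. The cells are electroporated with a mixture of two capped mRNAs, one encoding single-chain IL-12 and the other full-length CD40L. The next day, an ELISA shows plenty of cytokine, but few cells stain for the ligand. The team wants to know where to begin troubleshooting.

A type II ligand can lose surface display when it follows a secreted protein in one 2A-linked reading frame, and the default remedy is to put the ligand first. Here, however, each protein is translated from its own mRNA, so there is no gene order to correct. Ordinary troubleshooting applies. Confirm the antibody on known positive cells, check the integrity of the CD40L mRNA, and verify its template. Then electroporate that mRNA alone at several doses, staining at earlier times as well, since expression from mRNA can be brief.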